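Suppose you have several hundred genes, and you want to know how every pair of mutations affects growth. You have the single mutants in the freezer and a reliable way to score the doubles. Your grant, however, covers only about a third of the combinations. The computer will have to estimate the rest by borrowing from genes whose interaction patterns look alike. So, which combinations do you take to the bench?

Pick a random panel and cross each member with every gene, fellow members included. With N genes and coverage f, you can afford about N(1 − √(1 − f)) members. Why does this help? Probably because recognizing similar genes takes shared partners, and scattered measurements provide only Nf². At one-third coverage, the panel provides about two-thirds more. Favor it whenever at least half the map will stay blank. Labs report mixed results, though, so reserve some random pairs outside the panel, measure them, and use them solely to test your predictions.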